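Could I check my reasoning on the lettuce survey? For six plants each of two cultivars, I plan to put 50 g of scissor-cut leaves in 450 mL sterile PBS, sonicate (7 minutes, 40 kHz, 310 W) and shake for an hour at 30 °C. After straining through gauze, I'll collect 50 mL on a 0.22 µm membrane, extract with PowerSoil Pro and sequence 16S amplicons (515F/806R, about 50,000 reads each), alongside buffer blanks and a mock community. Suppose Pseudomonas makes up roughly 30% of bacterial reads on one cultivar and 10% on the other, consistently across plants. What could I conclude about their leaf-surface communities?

It helps to follow a Pseudomonas cell through your wash. It starts on a fairly dry, nutrient-poor cuticle, is dislodged by seven minutes of sonication, which most bacteria survive, and then spends an hour in warm, aerated buffer with sap leaking from the cut edges. Could it multiply enough to create your difference, if one cultivar leaks more? Going from 10% to 30% requires nearly a fourfold gain over its neighbours, or about two extra doublings. A cell fresh from a leaf will spend much of that hour rehydrating and adjusting its metabolism, and even afterwards would need roughly 45 minutes or more per division. Modest growth is possible, but two extra doublings on just one cultivar are very unlikely, provided you filter promptly and then extract or freeze the membranes.

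Meanwhile, a chloroplast from a severed cell can drift out, pass through the gauze and land on the membrane, and your primers will amplify its 16S gene. Most chloroplasts, however, stay inside intact cells, because you are washing leaf pieces without grinding them. Plastid reads could still be plentiful, but they can be identified and removed along with mitochondrial reads. Even if host sequences took 90% of a library, about 5,000 bacterial reads would remain, ample to distinguish 30% from 10%. They would have to approach 99% before depth became a real concern, and your blanks will show whether reagent contaminants matter.

You could therefore conclude that Pseudomonas makes up a roughly threefold larger share of the bacterial 16S genes recovered from the leaf surface of one cultivar than the other. If the plants were grown and harvested alike, that is a real cultivar-associated difference in community composition. It describes relative abundance, so saying that one cultivar carries more Pseudomonas cells per gram would take qPCR or plate counts.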